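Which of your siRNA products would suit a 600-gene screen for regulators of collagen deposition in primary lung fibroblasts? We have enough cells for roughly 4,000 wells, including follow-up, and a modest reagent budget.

I don't sell products, but I'd suggest a custom arrayed library with one pool per gene at the smallest scale, typically 0.1 nmol. A pool of four can rank genes as reproducibly as the average of its singles, in a quarter of the wells. Dharmacon ON-TARGETplus SMARTpools would be my first choice, as they're modified to reduce off-target effects. Also get quotes for siGENOME, usually cheaper but with more false leads, and siTOOLs siPOOLs, whose complex pools dilute seed effects. Thermo Fisher's Silencer Select singles are better kept for confirmation, since three per gene in duplicate would consume 3,600 wells. If the quotes are too high, ask a screening core about library aliquots.

Pools in duplicate take 1,200 wells, plus about 300 for controls. Add a third replicate only if they agree poorly, since repeats can't remove off-target effects. Allow 300 for optimization, leaving 2,200. That covers 40 hits with four new individual siRNAs in triplicate in two donors, with room for controls, qPCR and a check on pooling, which doesn't hold up in every system. Before the full order, run about 30 genes both ways in duplicate, and keep pools unless singles agree clearly better with another vendor's siRNAs.

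In 96-well plates, start with 5,000 cells, 20 nM total siRNA and 0.1 to 0.3 µl RNAiMAX in 100 µl. That uses 2 pmol per well, so 0.1 nmol is ample. After 24 to 48 hours, switch to low serum with 2 to 5 ng/ml TGF-beta1 and 50 µg/ml ascorbate 2-phosphate, then stain for collagen I about 72 hours later. Include non-targeting, COL1A1 and TGFBR1 siRNAs on every plate, and keep the passage number consistent.

Deposition is slow in ordinary medium, so try Ficoll 70/400 crowding in your pilot. Stain without permeabilizing to favor extracellular collagen, and count nuclei so that toxic siRNAs don't pass as hits.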